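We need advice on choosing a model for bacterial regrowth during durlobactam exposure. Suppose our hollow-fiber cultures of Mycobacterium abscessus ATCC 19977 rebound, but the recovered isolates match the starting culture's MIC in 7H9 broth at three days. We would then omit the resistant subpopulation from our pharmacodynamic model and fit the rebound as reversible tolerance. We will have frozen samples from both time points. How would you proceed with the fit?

Keep the resistant subpopulation for now. PonA1 loss can leave that broth MIC unchanged while raising the five-day 7H10 agar MIC more than sixteenfold.

Spot starting and recovered cultures (15 µL, OD600 0.05) onto 7H10 with twofold durlobactam dilutions from 1 to at least 128 mg/L, including drug-free wells. Read the lowest concentration preventing visible growth on day five. A repeatable rise of fourfold or more would support modelling resistance, whereas agar MICs that repeatedly match baseline would move me toward your tolerance explanation. Choose the model after reading those plates.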